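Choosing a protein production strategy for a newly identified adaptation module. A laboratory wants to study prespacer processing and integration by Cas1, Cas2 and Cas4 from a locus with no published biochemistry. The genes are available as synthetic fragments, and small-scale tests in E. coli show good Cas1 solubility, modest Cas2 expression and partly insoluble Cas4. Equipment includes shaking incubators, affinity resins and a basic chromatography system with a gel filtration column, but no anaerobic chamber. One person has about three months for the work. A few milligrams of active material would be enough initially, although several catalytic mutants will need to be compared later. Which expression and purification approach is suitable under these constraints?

I would coexpress all three proteins in E. coli and purify them through one cleavable tag on Cas4, while also making Cas1 and Cas2 without Cas4. Partners often improve Cas4 solubility and may protect its iron-sulfur cluster, and tagging Cas4 selects for assemblies that contain it.

Put His-SUMO-Cas4 on one plasmid and untagged Cas1 and Cas2 on a compatible one, each with its own ribosome binding site. Each Cas4 mutant then needs only one small plasmid change. Compare both tag ends in 50 mL cultures before scaling up.

- Grow 2 to 4 L of BL21(DE3) to an OD600 of about 0.6. Add 0.2 mM IPTG, 0.1 mM ferric ammonium citrate and 0.5 mM cysteine, and express overnight at 16 to 18 °C.
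- Lyse in degassed 25 mM HEPES at pH 7.5, 300 mM NaCl, 10% glycerol, 20 mM imidazole and 1 mM TCEP. Avoid EDTA.
- Complete nickel purification, tag cleavage and gel filtration cold, ideally within a day, then flash freeze small aliquots. Many Cas4 proteins tolerate quick aerobic handling.
- Check subunit content by SDS-PAGE, the cluster by absorbance near 400 nm, and bound nucleic acid by the 260/280 ratio. Add a heparin step if DNA persists.

If Cas2 is lost, purify it separately as a SUMO fusion and add it back with prespacer, since some complexes only assemble on DNA. If Cas4 doesn't retain Cas1, use individual preps with an MBP fusion for Cas4. Individual preps are also better for titrations or extensive mutant combinations. With these, test both mixing everything at once and letting micromolar Cas4 act on the prespacer first, because some Cas4 proteins need Cas1, whereas separately purified type V-A Cas1 can block trimming. Poor cluster loading is a reason to try an iscR deletion strain or extra iron-sulfur assembly genes, while refolding is a poor investment without an anaerobic chamber.

Allow three weeks for cloning and screening, four for purification and activity tests, and the rest for mutants. Make one catalytically dead Cas4 alongside the wild type from the start, using separate resin, because it will expose contaminating nucleases before they mislead you.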